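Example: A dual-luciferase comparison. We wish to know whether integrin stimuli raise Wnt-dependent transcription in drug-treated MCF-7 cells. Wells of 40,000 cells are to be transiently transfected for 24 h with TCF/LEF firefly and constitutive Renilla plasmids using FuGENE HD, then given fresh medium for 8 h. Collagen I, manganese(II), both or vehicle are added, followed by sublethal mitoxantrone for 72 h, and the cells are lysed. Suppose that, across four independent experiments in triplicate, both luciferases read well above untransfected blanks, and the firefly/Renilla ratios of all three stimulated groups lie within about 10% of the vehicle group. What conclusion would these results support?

Let's follow the signal from plasmid to light. We lyse about 104 hours after transfection begins, so some plasmid will have been degraded or diluted. Could the reporter be spent? Both enzymes read well above blanks, and firefly luciferase turns over within hours in cells, so we are seeing recent expression. The surviving templates should still bind TCF/LEF, making an inert reporter unlikely, although a Wnt3a or GSK3 inhibitor well would show its range directly.

That same turnover means that enzyme made during an early burst would be gone by lysis. We are therefore measuring roughly the final half day, which suits a sustained response.

Next we divide by Renilla, which largely corrects for transfection, cell loss and lysate recovery. To hide an induction, Renilla would have to rise in step with firefly under all three treatments. That is unlikely, particularly with mitoxantrone common to every group, and the raw counts would reveal it.

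We can conclude that collagen I, manganese and their combination produce no appreciable sustained increase in TCF/LEF-dependent transcription in mitoxantrone-treated MCF-7 cells at 72 hours. That is a reasonable negative result for these conditions, though it does not address a brief earlier response.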